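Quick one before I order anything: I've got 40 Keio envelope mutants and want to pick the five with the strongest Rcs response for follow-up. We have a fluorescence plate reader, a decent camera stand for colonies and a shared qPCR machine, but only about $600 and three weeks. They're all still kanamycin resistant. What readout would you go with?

I'd use an rprA promoter GFP reporter in the plate reader, then confirm the best eight by qPCR. The rprA promoter responds to RcsB without needing RcsA, so it reflects Rcs activity more directly than mucoidy does. Get a low-copy version with chloramphenicol or ampicillin resistance from a neighboring lab or a repository. Check the marker before ordering, because the widely used E. coli promoter GFP collection is kanamycin resistant and can't be selected in your strains.

In week one, get the plasmid and transform all 40 plus BW25113 by the TSS method, which works well in a deep-well block. Include an rcsB deletion for background and a deep rough mutant such as waaF as a positive control. Keep untransformed parent for autofluorescence.

In week two, dilute overnight cultures of three transformants each 1:100 into 150 µl of medium in black, clear-bottom plates. Grow with shaking at 30°C, reading OD600 and GFP (about 485/515 nm) every 15 minutes. LB works for strong signals, while supplemented M9 gives less background. Put controls on every plate and repeat on a second day. Rank by background-subtracted fluorescence per OD at a matched OD, since sick mutants can mislead you at a fixed time.

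In week three, measure rprA and wza in your top eight and the parent, using an RNA prep that retains small RNAs, and verify the final five deletions by PCR. Allow roughly $100 to $150 for the plasmid, $100 for plates and the rest for primers and qPCR, which should fit if you can share reagents.

If the plasmid can't arrive within a week, put the money toward a single rprA qPCR pass on all 40, then replicate the best eight. Spot the strains on agar at 30°C and photograph them at 24 and 48 hours anyway, but don't shortlist by sliminess. That would miss mutants that activate Rcs without making much capsule, and strong producers can look barely mucoid if their polymer stays anchored to the cells instead of being shed.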